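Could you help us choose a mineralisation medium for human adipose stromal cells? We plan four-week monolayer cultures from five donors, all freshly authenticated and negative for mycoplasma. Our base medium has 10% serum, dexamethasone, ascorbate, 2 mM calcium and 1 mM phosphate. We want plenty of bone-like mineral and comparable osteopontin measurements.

Contaminated stocks would be the usual worry, but your testing covers that. I would examine the word "plenty", because forcing material to assemble can sacrifice the order that makes it useful. Peptide fibres pushed to gel with acid can link less well under light, probably because they pack wrongly.

For you, the push would be phosphate, and I suspect that a large dose would pass precipitate off as success. In marrow cells, the standard β-glycerophosphate brings another problem. Its breakdown differs across donors, weeks and feeds, and the freed phosphate changes osteopontin expression.

Those findings vary among laboratories, and adipose cells need their own titration. Start with 3 mM added sodium phosphate at pH 7.4, flanked by lower and higher doses, with no β-glycerophosphate. Keep induced cultures without added phosphate as RNA controls. Measure calcium and phosphate in acid extracts by colorimetry, and choose a dose whose deposits approach a molar ratio of 1.63. Much lower values suggest precipitation even when infrared spectra look convincing.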